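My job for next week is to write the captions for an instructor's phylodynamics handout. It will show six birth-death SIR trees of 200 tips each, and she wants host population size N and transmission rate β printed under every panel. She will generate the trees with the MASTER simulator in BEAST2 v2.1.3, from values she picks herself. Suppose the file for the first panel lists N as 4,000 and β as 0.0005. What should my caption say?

First I need to trace where each number comes from, because that settles whether I can print it as it stands.

The trouble I associate with this model arises when BEAST2 infers parameters from sequences. Given idealized simulated epidemics, v2.1.3 with default priors returns an N around five times the truth and a β typically around a tenth of it, despite converged chains. Not every lab gets the same result, so for an inference job I would test my setup on simulations with known values. I would also estimate that pair by approximate Bayesian computation with a tree-shape kernel, relying on BEAST2 for removal and sampling rates.

Here, though, she picks the values and MASTER grows trees from them. Nothing is being fitted. The numbers in her files are the true parameters of those simulations, so they carry no estimation error and need no second analysis.

I'll write "Simulated with N = 4,000 and β = 0.0005" under the first panel and copy the other five pairs straight from her files.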